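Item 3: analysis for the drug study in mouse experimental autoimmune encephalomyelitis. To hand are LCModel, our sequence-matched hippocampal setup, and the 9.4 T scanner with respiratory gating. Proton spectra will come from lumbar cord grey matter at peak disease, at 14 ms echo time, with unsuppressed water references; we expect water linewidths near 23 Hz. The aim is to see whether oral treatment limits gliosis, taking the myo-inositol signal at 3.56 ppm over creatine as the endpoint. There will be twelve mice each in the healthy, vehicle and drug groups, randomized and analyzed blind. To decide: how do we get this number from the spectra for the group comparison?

A proton in this voxel resonates wherever its chemistry puts it, regardless of which molecule we hoped to measure. What else sits at 3.56 ppm? Glycine has its only peak at about 3.55 ppm. It is a minor contributor in hippocampus, but lumbar grey matter is rich in glycinergic neurons and holds considerably more.

At 9.4 T, that separation is about 4 Hz, well inside the expected 23 Hz linewidth. At 14 ms, the inositol multiplets have had little time to dephase, so both molecules arrive in the same hump. Gating limits motion artefacts and the sequence-matched basis gets the coupling patterns right, but neither removes this overlap.

What happens when the hump reaches LCModel? If the hippocampal setup omits or constrains glycine, much of its signal will be assigned to inositol, possibly with a reassuringly small error estimate. If glycine is free, the other inositol resonances help divide the signal, but the one near 3.27 ppm is crowded by taurine and choline, and the one near 4.05 ppm is weak and close to water. The two estimates may therefore trade against each other.

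Would that cancel between groups? Only if glycine stayed constant, and inflamed cord may lose it as neurons suffer. Falling glycine could hide rising inositol in vehicle mice, while a drug that preserves neurons could appear to worsen gliosis. Randomization and blinding cannot remove a bias that follows the biology. Creatine might also shift, although the water references already allow a look at that, bearing in mind that oedema raises water content.

I would fit the full spectrum with glycine explicitly included and unconstrained by hippocampal ratios, and prespecify myo-inositol plus glycine over total creatine as the endpoint, labelled as that sum. Because the sum is not specific to glia, keep the same lumbar segments for GFAP and Iba1 staining. If the staining follows the spectral difference, the case for reduced gliosis is supported. If it does not, report a metabolic change and let the histology answer the gliosis question.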